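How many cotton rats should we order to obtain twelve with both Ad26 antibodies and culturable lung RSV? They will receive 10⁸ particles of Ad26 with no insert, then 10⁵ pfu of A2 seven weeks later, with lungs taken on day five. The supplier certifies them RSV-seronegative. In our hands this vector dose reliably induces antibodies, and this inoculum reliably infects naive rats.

Earlier RSV exposure could spoil the yield, but the certification covers that. Requiring antibodies and infection together can also make qualifying animals scarce, whenever the measured response blocks the infection. With A2-based Ad26 prefusion F it does: even tenfold more A2 gives almost no seropositive breakthrough and tends to add alveolitis. Those studies need B Wash 18537 plus marginal vaccination at 2×10⁵ to 6×10⁵ particles.

That obstacle depends on immunity to RSV, however, and your vector encodes no RSV antigen. Antibodies against an adenovirus capsid won't neutralize the challenge, so your two requirements don't compete.

Expect nearly every rat to qualify. Order twelve plus your customary allowance for losses, perhaps fourteen in all, and keep the vector dose, the A2 strain and the 10⁵ pfu inoculum as planned.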